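How many things does your mutation change? In the enzyme phospholipase D1, replacing one serine with alanine is meant only to prevent its phosphorylation. It reportedly abolishes resting activity as well, for unknown reasons. A dead enzyme cannot answer any stimulus, so phosphorylation looks more important than the experiment can show.

Antibody mapping has a similar trap. Restoring a sugar at position 289 of an HIV envelope protein should block antibodies aimed at that bare patch. It also blocks those against a neighbouring site, which get counted with the first group. In both cases, two losses are entered under one name.

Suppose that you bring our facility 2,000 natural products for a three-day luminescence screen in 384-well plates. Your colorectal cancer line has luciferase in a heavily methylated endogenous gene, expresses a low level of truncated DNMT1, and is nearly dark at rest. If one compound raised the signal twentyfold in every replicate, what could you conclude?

Your line also rests on an alteration that may disable more than its target. The truncation corresponds to the alanine or the added sugar, and weakened methylation maintenance is its purpose. The unplanned loss is probably DNMT1's recruitment of histone-modifying repressors. Reading every signal as demethylation would therefore overcount demethylating agents and hide compounds that act on chromatin.

You could conclude that the compound raises the reporter, but not how. Neither darkness nor dense methylation shows that silencing is intact in this line. Inhibitors of EZH2, EED or class I HDACs can each give about tenfold induction or more while the methylation stays in place.

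We ask users to run dose series of DNMT1, EZH2 and class I HDAC inhibitors beside parental cells, starting around 1 µM for tazemetostat and 300 nM for mocetinostat, for 72 hours. Consider a UHRF1-hypomorphic counterscreen, which responds much less to histone-directed drugs. Before describing your compound as hypomethylating, bisulfite-sequence the promoter.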